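A few days in a refrigerator can strip respiratory syncytial virus of most of the original form of its fusion protein. The molecules are still there, but they have flipped irreversibly into another shape, and antibodies against the first find little to hold.

Now take magnetic beads coated with proteins for antibody testing. Refrigerate them for weeks and their signals can wander up or down, probably because those proteins are unstable. In neither case does refrigeration guarantee that binding stays the same.

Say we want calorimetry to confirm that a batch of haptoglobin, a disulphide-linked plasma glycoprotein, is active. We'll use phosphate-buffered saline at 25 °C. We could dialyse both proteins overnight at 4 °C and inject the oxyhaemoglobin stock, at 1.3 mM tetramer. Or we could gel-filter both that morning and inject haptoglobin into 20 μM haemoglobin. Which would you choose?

Notice that one route gives a reactive reagent all night to alter. Haemoglobin is our stored antigen, and haptoglobin our antibody. Millimolar oxyhaemoglobin dialysed without reductant can lose detectable receptor binding, probably through oxidants of its own making. If haptoglobin binding suffers too, we could reject a good batch.

Ordinarily, dialysing with 1 mM β-mercaptoethanol is the protection, but haptoglobin depends on disulphides that a reductant might break. So take the second route. Gel-filter fresh proteins into the same buffer, keep haemoglobin at 20–40 μM, titrate promptly without reductant, and subtract a haptoglobin-into-buffer blank.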